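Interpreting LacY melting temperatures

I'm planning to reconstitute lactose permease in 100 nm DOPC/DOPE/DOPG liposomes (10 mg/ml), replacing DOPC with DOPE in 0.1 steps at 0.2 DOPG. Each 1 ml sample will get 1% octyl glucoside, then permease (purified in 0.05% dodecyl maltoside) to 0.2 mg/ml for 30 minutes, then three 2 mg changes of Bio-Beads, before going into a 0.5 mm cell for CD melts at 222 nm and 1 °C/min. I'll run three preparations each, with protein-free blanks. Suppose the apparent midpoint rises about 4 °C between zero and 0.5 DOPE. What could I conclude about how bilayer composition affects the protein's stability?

Let's start with what 222 nm sees. It reports loss of helix whether the protein sits in a bilayer, a mixed micelle or something between, so we need to establish what surrounds it during the melt.

Each sample contains 10 mg of octyl glucoside, about 34 mM, against roughly 13 mM lipid. Bio-Beads hold roughly 0.1 mg of this detergent per milligram, and we are adding only 6 mg altogether. We would remove around 0.6 mg, and even triple that capacity would leave over 80% behind. With roughly 15 to 20 mM free in solution, we still have about one detergent molecule per lipid in the membranes. That is near the onset of solubilisation, and there is no dilution or dialysis step to rescue it.

Now suppose DOPE had no effect on stability in a real bilayer. Could we still see 4 °C? We easily could, because replacing PC with PE changes detergent partitioning and the boundary between vesicles and mixed micelles, which also moves on heating. LacY is sensitive to its detergent environment, and all three preparations would reproduce the same effect.

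We can also lose apparent ellipticity when the unfolding protein aggregates and scatters light, which protein-free blanks cannot reproduce. A fixed heating rate makes apparent midpoints useful for comparison, but here aggregation could itself follow the changing detergent-lipid structures, so we should watch the detector voltage.

We could therefore conclude only that the apparent midpoint rises with DOPE in detergent-rich mixtures. DOPE may stabilise LacY in bilayers, but this experiment would not establish it. We should use roughly 100 mg of wet beads per change, allowing an hour or more each and a longer final incubation, then confirm detergent removal and check vesicle size and protein incorporation by flotation. If the shift persists, we can attribute greater apparent thermal stability to bilayer composition.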